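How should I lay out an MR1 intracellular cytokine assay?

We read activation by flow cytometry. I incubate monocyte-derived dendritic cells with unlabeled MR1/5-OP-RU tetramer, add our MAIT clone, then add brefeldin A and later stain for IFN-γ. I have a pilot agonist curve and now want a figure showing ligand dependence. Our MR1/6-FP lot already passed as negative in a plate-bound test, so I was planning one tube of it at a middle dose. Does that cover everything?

Give 6-FP a full dilution series. A middle dose could look perfectly clean while the top doses activate your clone. Your plate test only asked whether the T cells recognize the complex directly. Dendritic cells take the material up, and with them present, concentrated MR1/6-FP can become stimulatory. That happens during culture, before anything reaches the cytometer.

Pair every 5-OP-RU tube with an equally concentrated 6-FP tube, starting well under 0.1 pM. Keep dendritic cell numbers, timing and gates identical. Set your baseline with both cell types and no tetramer, then graph the percentage of IFN-γ-positive T cells for each reagent separately. Simply subtracting the 6-FP values would conceal any upward bend. For your main figure, use a dose below agonist saturation where the control is still at baseline.

This behavior is only established for one clone, and nobody knows the cause. If you see it, retest those doses plate-bound, without dendritic cells, and with anti-MR1 versus isotype antibody. A bend alone does not make 6-FP an agonist.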